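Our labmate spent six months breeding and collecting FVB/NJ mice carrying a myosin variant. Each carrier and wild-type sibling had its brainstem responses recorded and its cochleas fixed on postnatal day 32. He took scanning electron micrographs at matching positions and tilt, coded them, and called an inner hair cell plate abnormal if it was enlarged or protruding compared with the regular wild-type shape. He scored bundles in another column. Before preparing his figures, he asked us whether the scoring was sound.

His scoring is sound. The point we checked first was the age of the animals, because a rule based on regular plate shape can fail in this strain. Wild-type inner hair cells can develop broader plates with a small knob by roughly four months, although the mice hear well. The evidence is limited to one colony, but anyone scoring mice of that age should inspect equally old controls and section doubtful plates before calling them diseased.

Although his collection took half a year, every cochlea came from a 32-day-old mouse. Normal plates are regular at that stage, so the later enlargement has no bearing on his counts. He should keep his criteria and finish in the usual way.

First, with the images still coded, he should confirm that each scored cell has a fully visible apex, excluding cells obscured by debris or preparation cracks. Area and protrusion should remain separate observations.

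Second, he should calculate two fractions for each mouse at each position. One is the number of cells with abnormal plates divided by the number examined. The other is the number with fused or disarrayed bundles divided by the number examined.

Third, he should reveal the genotypes and compare carriers with their siblings, showing one point per mouse. The wild-type values belong in the figure because they show how often his rule flags a normal cell.

Finally, he should express each carrier's response amplitude as a percentage loss from the wild-type mean at the same frequency and sound level. Each of the two fractions should be plotted against the loss for its cochlear position, since bundles may track function when plates do not.

If carriers have more abnormal plates, he can report that as a phenotype of the variant without collecting further age groups or cutting sections.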